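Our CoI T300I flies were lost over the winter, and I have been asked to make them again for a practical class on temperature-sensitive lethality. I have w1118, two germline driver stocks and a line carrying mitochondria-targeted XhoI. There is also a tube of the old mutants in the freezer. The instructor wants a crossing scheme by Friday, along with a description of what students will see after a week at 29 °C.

I cannot promise dead flies until I know whose mitochondria I am mutating. T300I is lethal at 29 °C with leucine at CoIII 109, an otherwise harmless variant. Most stocks, including the w1118 that was tested, have proline, which rescues it. If I start from w1118 for convenience, I will probably hand the class a correctly mutated, healthy fly.

So the frozen tube comes first. I will sequence its mtDNA coding region and compare our three candidate donors with it. The original came from a germline driver stock, which makes our drivers promising, but their labels prove nothing. I need the closest match that is homoplasmic for leucine. If none qualifies, I will request the original maternal lineage.

Supposing a driver qualifies, I will cross its virgin females to XhoI males and follow daughters thereafter, since fathers contribute no mtDNA. Then I will confirm homoplasmy at both sites and backcross the mutant and donor control to the same males.

Friday's description will be conditional: adults should die within five days, provided the donor has leucine. I will pilot that before the class.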